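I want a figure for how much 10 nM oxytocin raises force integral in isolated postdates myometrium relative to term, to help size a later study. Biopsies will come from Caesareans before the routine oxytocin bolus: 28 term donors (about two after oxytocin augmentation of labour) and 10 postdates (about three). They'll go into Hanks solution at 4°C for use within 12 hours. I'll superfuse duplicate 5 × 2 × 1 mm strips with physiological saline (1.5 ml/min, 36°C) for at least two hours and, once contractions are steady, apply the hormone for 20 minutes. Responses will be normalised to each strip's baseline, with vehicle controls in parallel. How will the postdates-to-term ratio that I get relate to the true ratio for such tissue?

Your ratio should be a reasonable, though imprecise, estimate of the true one. Augmentation could leave some tissue desensitised despite washing, and it affects about 30% of your postdates donors against 7% of term donors. However, even if it halved those donors' oxytocin-induced increase, the group means would fall by roughly 15% and 4%, lowering the ratio by only about 12%. Any recovery during equilibration would shrink that further. By comparison, if responses vary between donors by roughly 50%, your 95% interval will span about 35–40% either way, mainly because there are only ten postdates donors. Average the duplicates within each donor, correct for vehicle, and size the later study with that interval in mind.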